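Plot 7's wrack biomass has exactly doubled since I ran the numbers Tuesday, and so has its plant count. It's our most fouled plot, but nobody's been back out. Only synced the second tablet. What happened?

The sync almost certainly duplicated Plot 7's records, probably because both tablets held a copy. Fouling can inflate a field measurement, but it can't change saved data or exactly double the plant count.

Save a backup and hold off syncing again. Then sort Plot 7's raw rows by survey date and plant tag, and see which of these you have:

- If each plant appears twice with identical measurements, keep one of each pair. Compare the field values, because the copies may have different record IDs or sync times.
- If each plant appears once, look for a second Plot 7 entry in the plot details table, which would double every plant when the tables are joined. Remove the extra entry.
- If both tables are clean, check whether your analysis is reading two exports of the same data, and move one out of the folder.

Rerun it and confirm that both count and biomass match Tuesday's figures. If you can't untangle the copies, restore the version from before the sync and import only the new records.

Check the other plots too, since a few duplicated plants are much easier to miss. Clear any duplicates from the tablet so they don't return, and have the analysis flag repeated combinations of plot, tag and survey date.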